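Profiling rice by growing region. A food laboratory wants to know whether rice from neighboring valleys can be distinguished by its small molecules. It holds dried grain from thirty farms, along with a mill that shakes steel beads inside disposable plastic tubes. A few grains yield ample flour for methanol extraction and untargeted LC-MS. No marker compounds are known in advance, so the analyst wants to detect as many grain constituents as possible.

Each intensity in such a profile arises when a compound leaves the column and is ionized in competition with everything eluting beside it. Some competitors come from sample preparation. Steel beads score the tube during dry grinding, and solvent added to that tube draws contaminants out of the plastic, whatever its grade. Grinding and extracting in one vessel thus saves flour at the cost of extra peaks and potentially weakened rice signals. A blank reveals the extra peaks but cannot bring back the lost signal.

The remedy is to change vessels while the flour is dry. Tare a clean tube, tip in the loose flour without the beads, and record its mass. Leave whatever clings to the wall, since scraping or rinsing would carry contaminants across. Only then add methanol. Report each feature as intensity divided by milligrams transferred.

Take blanks through grinding and a mock transfer, and reject features below three times their blank intensity. Evidence for the transfer is limited, and its extension to grain is an inference. Check it by comparing feature counts and total signal in these blanks with those in blanks extracted directly in milled tubes.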